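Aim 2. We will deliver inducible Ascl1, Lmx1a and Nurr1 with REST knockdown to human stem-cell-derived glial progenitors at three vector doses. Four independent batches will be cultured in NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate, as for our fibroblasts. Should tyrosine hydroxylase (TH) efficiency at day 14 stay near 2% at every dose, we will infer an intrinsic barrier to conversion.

Review: Every arm shares one background condition, taken from work on a different material. If the new material operates poorly there, varying something else may leave all the scores low and suggest a limit that does not exist. Sensor developers face this with DNA strands that bind cortisol silently at one temperature but signal at another, probably because their folding changes.

In your design, the medium is that unvaried temperature. About 2% is what glial progenitors ordinarily give in it, so you could spend the grant pursuing an intrinsic barrier that a change of medium relieves.

Please rebuild the aim around a medium chosen for glia. Add 2 µg/mL doxycycline the day after transduction and continue it. On day 3, change to B27/Neurobasal with customary trophic support, such as 2 ng/mL GDNF and 10 ng/mL NT-3. Omit all five cocktail components, especially CHIR99021, which lowers TH efficiency even with brief early exposure. Expect roughly a twelvefold gain, though the evidence is limited and the reason untested. Confine this change to the glia, since fibroblasts benefit from CHIR99021 and prefer DMEM/F12:Neurobasal with N2.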